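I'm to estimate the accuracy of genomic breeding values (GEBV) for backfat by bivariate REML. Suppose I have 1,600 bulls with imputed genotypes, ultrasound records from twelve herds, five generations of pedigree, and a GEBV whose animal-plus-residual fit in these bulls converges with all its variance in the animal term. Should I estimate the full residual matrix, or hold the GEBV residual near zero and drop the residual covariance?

Holding a variance at a chosen value makes me pause, because if it's wrong, the free parameters inherit the mistake. With GEBV, genotype and parentage errors can add variation that ignores the pedigree, and heritability can be as low as 0.4. Forcing that noise into the genetic variance should drag the accuracy down.

But that requires some residual variation to misplace. For this equation in these bulls, the residual is allowed to take any share and settles at zero. I would be fixing it where the data already put it, and a residual with no variance can't covary with anything. Freeing both terms would just leave the optimiser working against a boundary.

I'll use the second model, and report the genetic correlation with its standard error and the GEBV heritability.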